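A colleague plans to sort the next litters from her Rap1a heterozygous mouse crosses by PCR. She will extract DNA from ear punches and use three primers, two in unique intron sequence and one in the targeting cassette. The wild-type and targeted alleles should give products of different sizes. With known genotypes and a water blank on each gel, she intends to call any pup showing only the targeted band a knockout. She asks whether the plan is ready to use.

She should run the assay as written and call the pups from their band sizes.

Rap1a does produce misleading bands when knockouts are checked by RT-PCR with exon primers. The mouse has two transcribed retrocopies of the gene, and these preserve the exon sequences, including primer sites that the knockout removes from the parent. In that setting, a band has to be identified by digestion or sequencing before anyone concludes that the knockout has failed.

Her assay, however, amplifies genomic DNA from unique intron and cassette sites. The retrocopies derive from spliced mRNA and contain neither, so they cannot supply either of her products. A retrocopy search or an added digest would change none of her calls.

The known genotypes will show that both alleles amplify, and the water blank will reveal contaminated reagents. With those controls behaving normally, she should record pups with only the wild-type band as wild type, those with both bands as heterozygous, and those with only the targeted band as knockouts.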